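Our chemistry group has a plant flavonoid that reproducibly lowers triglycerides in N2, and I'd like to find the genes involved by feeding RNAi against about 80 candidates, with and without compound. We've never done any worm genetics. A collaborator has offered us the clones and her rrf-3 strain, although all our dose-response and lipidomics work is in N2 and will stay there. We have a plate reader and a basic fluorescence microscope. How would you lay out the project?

I'd screen in N2, so hits match your existing data. Reserve rrf-3 for strong candidates that knock down poorly, first checking its compound response. Run N2 alongside, since effects from enhanced strains often weaken in N2 and occasionally reverse. Check a repeatable reversal with a mutant before discarding it.

1. Pilot fixed-worm Oil Red O staining against your triglyceride assay, choosing a dose giving a clear, submaximal drop. Avoid live Nile Red, which mainly labels lysosome-related organelles.
2. Confirm the effect on HT115, the RNAi bacterium, because diet changes fat.
3. Feed synchronised L1s at 20°C on 1 mM IPTG/carbenicillin plates, with compound or solvent, and image 30 young adults per condition.
4. Run batches of 20 clones, three times each, including empty vector and an sbp-1 low-fat control.
5. Select clones that shrink the compound's proportional effect, distrusting sick or already lean worms.
6. Sequence those clones, then confirm with mutants and lipidomics.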